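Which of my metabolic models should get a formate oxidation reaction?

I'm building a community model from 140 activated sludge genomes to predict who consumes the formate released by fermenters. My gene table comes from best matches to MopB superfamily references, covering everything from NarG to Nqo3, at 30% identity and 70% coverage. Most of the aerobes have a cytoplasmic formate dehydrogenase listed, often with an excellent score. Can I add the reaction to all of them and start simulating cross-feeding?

Doing that could create false formate consumers. Complex I's Nqo3/NuoG can match formate dehydrogenase best even with Nqo3 among your references, because its missing metal ligand barely changes the score.

Retranslate the full genes, preserving selenocysteine, and align every hit, however strong, with characterized members of both families. Locate the metal-ligating position from a known structure, distinguishing it from the iron-sulfur cysteines. Keep hits with cysteine or selenocysteine there, drop well-aligned hits with neither, and simulate with and without unresolved cases. Add the reaction provisionally, since the ligand proves neither substrate, activity nor direction.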